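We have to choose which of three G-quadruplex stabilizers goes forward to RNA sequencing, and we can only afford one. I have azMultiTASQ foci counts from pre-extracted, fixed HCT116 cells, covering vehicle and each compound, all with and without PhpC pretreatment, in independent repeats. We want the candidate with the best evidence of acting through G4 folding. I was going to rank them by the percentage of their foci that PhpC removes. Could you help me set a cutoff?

Hold off on a cutoff, because that ranking could discard a good candidate. PhpC can generate extra foci under your protocol, slightly in the nucleus and severalfold in the cytoplasm. A compound whose effect is strongly suppressed might therefore score zero removal, or even a negative value.

Rescore the existing data, keeping the compartments apart. First compare PhpC alone (P) with vehicle (V) to see how far your baseline moved. Then take each compound's mean count without PhpC (L) and with it (PL), and compute R = (PL/P)/(L/V) within every repeat.

Shortlist compounds that clearly raise L/V and whose log R is convincingly negative across repeats. Require PL − P to be below L − V as well, so that an inflated denominator cannot earn a place. Treat images too crowded to count as inconclusive.

This assay has had little validation, so before paying for sequencing, put your favourite through the same four conditions with γH2AX staining. Advance it if PhpC also blunts the damage response it induces.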